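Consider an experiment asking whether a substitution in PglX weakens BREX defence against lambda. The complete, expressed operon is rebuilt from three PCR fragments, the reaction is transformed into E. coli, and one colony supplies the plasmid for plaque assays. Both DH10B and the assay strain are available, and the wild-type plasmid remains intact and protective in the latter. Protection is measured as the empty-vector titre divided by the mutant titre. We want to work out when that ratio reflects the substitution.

Transform the assembly directly into the assay strain, because colonies represent only plasmids their host tolerates. Suppose a fraction d of assemblies is defective, and intact ones form colonies with relative success s. The intact fraction among colonies is then s(1 − d)/[s(1 − d) + d]. As s approaches zero, broken operons dominate however competent the cells are, and the titre ratio reflects their damage. Known tolerance therefore outranks efficiency. This mechanism is plausible but untested, so sequence several whole plasmids, and suspect the host first if their defects vary.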